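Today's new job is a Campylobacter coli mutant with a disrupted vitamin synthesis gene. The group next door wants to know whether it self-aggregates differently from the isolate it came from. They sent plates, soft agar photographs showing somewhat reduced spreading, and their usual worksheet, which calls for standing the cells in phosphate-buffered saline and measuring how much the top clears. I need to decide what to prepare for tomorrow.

Reduced spreading could mean partly impaired flagella. In C. jejuni, saline and plain broth can both mask the resulting settling defect, whereas Mueller-Hinton broth with 0.002% Tween-20 can uncover it. I do not know whether that carries over to C. coli, so I will prepare all three media for mutant, parent and an aflagellate control. I will start at OD600 1.0, leave the tubes still at room temperature, and compare the percentage drop in top-layer OD at 24 hours, as waiting longer may erase a gap. Even if they match, I will want flagellar counts.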